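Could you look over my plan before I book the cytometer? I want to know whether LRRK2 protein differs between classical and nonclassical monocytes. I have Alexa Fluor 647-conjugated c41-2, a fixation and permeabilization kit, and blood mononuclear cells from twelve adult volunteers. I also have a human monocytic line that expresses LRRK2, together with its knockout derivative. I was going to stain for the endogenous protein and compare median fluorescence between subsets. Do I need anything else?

Your plan is suitable. This stain can run into trouble in wild-type mice, whose cultured macrophages contain around a fifth of the human amount of LRRK2. Their cells may be indistinguishable from knockout cells, which is why mouse work can call for Lrrk2 BAC transgenics. Your cells come from people, and human monocytes carry enough endogenous protein to measure directly, so you have no need for overexpression.

First confirm that your stain separates the parental line from its knockout, then check the titration on spare donor cells. Apply a fixable viability dye and surface markers, including CD14, CD16 and HLA-DR, before fixing, permeabilizing and adding c41-2. Gate live single monocytes and divide them by CD14 and CD16.

Estimate background within each subset using a matched isotype control, since the knockout line checks specificity but will not share the background of primary cells. Subtract that median from the stained median, keep instrument settings constant, and compare the subsets as paired measurements within each volunteer. Go ahead and make the booking.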